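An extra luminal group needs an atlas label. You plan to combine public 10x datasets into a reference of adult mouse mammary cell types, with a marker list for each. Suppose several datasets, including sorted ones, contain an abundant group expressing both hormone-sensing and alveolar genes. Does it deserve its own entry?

Suspect doublets first. In this tissue, clusters with doublet signatures survive sorting and can far exceed loading predictions, so abundance cannot justify an entry. Recluster each sample before integration and check for four features: high counts, no unique markers (including cycling genes), concentrated DoubletFinder calls, and a match to the average of the parents' mean normalized profiles. Workable settings are a 20% expected rate and a correlation of at least 0.99, with each parent also compared alone. Exclude the group as putative doublets only if it shows all four, then merge within each dataset and rescreen at 10%.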